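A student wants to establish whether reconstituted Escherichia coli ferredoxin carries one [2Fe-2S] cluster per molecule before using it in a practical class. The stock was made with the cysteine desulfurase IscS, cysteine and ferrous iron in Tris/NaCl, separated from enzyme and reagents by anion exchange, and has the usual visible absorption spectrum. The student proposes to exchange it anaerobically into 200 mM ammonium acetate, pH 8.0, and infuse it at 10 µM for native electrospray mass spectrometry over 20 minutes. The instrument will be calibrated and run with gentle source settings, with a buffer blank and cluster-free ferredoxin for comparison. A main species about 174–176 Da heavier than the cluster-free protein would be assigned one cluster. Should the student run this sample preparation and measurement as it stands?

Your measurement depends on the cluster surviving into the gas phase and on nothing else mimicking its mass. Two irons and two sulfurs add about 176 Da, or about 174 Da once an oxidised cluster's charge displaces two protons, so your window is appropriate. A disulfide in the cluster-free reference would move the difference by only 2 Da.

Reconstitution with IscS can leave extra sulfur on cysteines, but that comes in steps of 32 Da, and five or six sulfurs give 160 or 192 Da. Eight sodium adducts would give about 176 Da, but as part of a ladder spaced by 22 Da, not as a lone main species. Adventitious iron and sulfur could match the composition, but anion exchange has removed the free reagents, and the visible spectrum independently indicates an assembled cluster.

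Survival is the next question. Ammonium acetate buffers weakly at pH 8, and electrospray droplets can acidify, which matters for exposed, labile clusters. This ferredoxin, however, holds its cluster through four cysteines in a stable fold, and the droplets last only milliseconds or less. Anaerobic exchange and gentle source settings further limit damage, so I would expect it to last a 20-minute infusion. If some loss did occur, it would lower the apparent cluster content, most obviously by enlarging the cluster-free peak. In principle, a protein with two clusters could shed one and be miscounted, but this ferredoxin has a single cluster-binding site, so the realistic alternatives are an occupied site and an empty one.

It also matters whether any chemistry still has to happen after you change buffers. If you were watching clusters form, you would need to know that IscS worked in the spray solution. Your assembly has already taken place in Tris/NaCl, and the enzyme and reagents are gone. You are simply weighing the product, for which a volatile salt that preserves the fold is sufficient.

The calibrated instrument will easily separate forms about 175 Da apart on a protein of roughly 12 kDa, and your cluster-free sample supplies the starting mass. At 10 µM, nonspecific association should be minor. Signal intensities will only approximate the proportions, but that is enough to identify the main form for a practical class.

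Yes, go ahead in ammonium acetate as planned. A dominant species at the expected shift, together with your visible spectrum, would support one [2Fe-2S] cluster per molecule.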